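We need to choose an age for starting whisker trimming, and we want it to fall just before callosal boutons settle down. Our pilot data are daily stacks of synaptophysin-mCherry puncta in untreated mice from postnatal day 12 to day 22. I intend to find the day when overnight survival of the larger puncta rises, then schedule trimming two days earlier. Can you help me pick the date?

Scoring overnight survival by position is customary, but here it mistakes relocation for elimination. Even large developing puncta move, split and merge within minutes. Because travel declines with age, your date could mark reduced movement with no change in bouton lifetime.

Instead, calculate each field's daily density, D = count/volume, and net change, 100 × (D₂ − D₁)/D₁. Schedule trimming ahead of the gain or loss phase you want to perturb, remembering that a plateau can hide balanced turnover. The size of the survival bias is unknown, so assess mobility at candidate ages by tracking puncta every 30 seconds for up to 30 minutes.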